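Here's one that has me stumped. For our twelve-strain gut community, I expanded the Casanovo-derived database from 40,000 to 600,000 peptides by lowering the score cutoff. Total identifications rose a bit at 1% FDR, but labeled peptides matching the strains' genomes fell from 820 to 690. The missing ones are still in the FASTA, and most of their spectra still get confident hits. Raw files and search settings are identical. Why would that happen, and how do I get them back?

Most likely, near-duplicate de novo sequences are outcompeting the correct ones. Lowering the cutoff admitted variants with I/L substitutions, swapped residues or other equal-mass errors. Because they were fitted to your spectra, these can tie with or beat the true peptide, so the spectrum keeps a confident hit that no longer matches a genome. Target-decoy FDR barely detects such almost-correct answers. Discarding the wrong hits afterward won't restore the right ones, so filter strictly and search again.

To confirm, join the two searches by scan number and compare the winners for the lost peptides:

- If they differ only by I/L, treat those residues as equivalent in both deduplication and genome matching.
- If another similar sequence wins, that's the competition. As a stopgap, report the top five to ten hits and prefer the genome-supported one when scores are essentially tied.
- If the same sequence wins but now fails 1% FDR, the larger search space has raised the threshold. This should explain only the minority without confident hits, and a smaller database fixes it.

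For the next run, I'd search the twelve strains' predicted proteomes plus contaminants and de novo peptides scoring above 0.99, dropping de novo entries that duplicate genome peptides or are equal-mass near-copies. Regenerate the decoys, estimate FDR separately for genome and de novo hits, and rerun the isotope analysis.

If you need to stay purely de novo, return to the original cutoff, which should restore all 820. If that was below 0.99, try tightening it, since removing competitors can gain more correct peptides than you discard. The best value depends on your data, so repeat the full search at several cutoffs around 0.99, tracking genome-matched labeled peptides seen in at least two samples instead of total identifications.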